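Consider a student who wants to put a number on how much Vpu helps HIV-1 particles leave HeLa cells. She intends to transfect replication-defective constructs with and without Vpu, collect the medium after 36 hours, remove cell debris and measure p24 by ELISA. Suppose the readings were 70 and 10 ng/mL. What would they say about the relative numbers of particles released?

They would show that Vpu increases release and that supernatant antigen differs sevenfold. They would not establish the particle ratio, because a p24 ELISA detects free antigen as well as particles.

In transfected HeLa cells, the effect of Vpu is about 5–8-fold in clarified medium but can be about 20-fold in pelleted material. A smaller share of the p24 may be pelletable when release is restricted. Alternatively, unequal transfection or poor recovery of the small restricted pellet could inflate the pellet ratio. Results differ between laboratories, so the student should make both measurements on her own supernatants.

She first clears each medium at 800 g for 8 minutes and saves an aliquot as input. She then spins equal volumes at 23,000 g for three hours, keeping both the pellet and the liquid above it. All three samples go into one ELISA in matched buffer, and each concentration is converted to an amount. Pellet plus remainder should equal the input for the volume spun. If they do not, she must fix recovery or assay interference before continuing.

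For each culture, the pelletable fraction is f = pellet p24 / input p24. With both ratios taken as with Vpu over without Vpu:

Pellet ratio = medium ratio × f(with Vpu) / f(without Vpu).

Similar fractions would leave her ratio near seven. If the fraction without Vpu were half as large, the pellet ratio would be fourteen. If it were the larger fraction, the pellet ratio would fall below seven, which is why the medium reading cannot serve as a minimum.

Unequal transfection shifts both ratios, so she also measures cell-associated p24 and compares total production between the cultures.

With medium data alone, she should write "sevenfold more supernatant p24." For a statement about particles, she should measure the fractions and report both ratios, with recovery, if they differ.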